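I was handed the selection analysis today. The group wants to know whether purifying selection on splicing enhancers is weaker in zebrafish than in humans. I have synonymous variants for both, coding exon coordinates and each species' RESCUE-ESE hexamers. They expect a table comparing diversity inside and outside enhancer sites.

My table depends on which sites I label as enhancers. The zebrafish hexamers are largely C-rich and A-poor and favour amino acids that zebrafish exon ends avoid, so mislabelling could masquerade as relaxed selection.

I'll first tally each list's bases. Next I'll fit amino acid frequencies against boundary distance and rank-correlate the slopes with codon overrepresentation in each list, wanting a negative sign. If the species' slopes agree but the fish list runs positive, I'll label both genomes with the human set, then the shared set, retesting each because neither is established in fish. Diversity comes afterwards.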